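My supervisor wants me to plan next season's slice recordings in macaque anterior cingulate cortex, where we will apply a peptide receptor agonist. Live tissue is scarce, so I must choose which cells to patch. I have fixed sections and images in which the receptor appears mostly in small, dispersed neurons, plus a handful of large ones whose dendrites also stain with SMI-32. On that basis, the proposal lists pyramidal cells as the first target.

I could waste our tissue patching cells that lack the receptor. That handful might consist entirely of multipolar interneurons, since SMI-32 appears to stain some of them too. Before calling them even tentatively pyramidal, I will trace them in confocal stacks, requiring a pyramidal soma and a main dendrite heading toward the pia. I will also repeat the same receptor stain alongside neurogranin in cingulate sections. If both support pyramidal identity, the proposal stands. If both oppose it, I will target multipolar cells. A split verdict leaves the choice open.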